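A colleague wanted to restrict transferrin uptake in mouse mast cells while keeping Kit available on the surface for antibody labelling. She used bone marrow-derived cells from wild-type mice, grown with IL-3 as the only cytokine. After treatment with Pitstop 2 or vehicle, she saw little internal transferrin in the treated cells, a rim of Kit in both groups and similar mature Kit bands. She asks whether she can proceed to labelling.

Using Pitstop 2 alone is the usual approach, and it has a flaw when Kit is constitutively active. That receptor is continually internalised, and closing the clathrin route can send it through rafts to be degraded within about three hours. Such cells call for 50 µM Pitstop 2 with 1 µg/mL filipin, plus proof that mature Kit survives. Reports on this are mixed, so anyone working with the mutant should compare each drug and the combination against vehicle.

Her cells, however, have wild-type Kit and received no stem cell factor. Without ligand, this receptor already stays at the plasma membrane, so there is no activation-driven traffic to divert. The rim in her vehicle sample shows its normal location, and her blot gives no sign of loss. Adding filipin would disturb membrane cholesterol for no benefit.

She should go ahead with the labelling as planned, keeping the medium free of stem cell factor, matching DMSO between groups and including her usual antibody controls.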